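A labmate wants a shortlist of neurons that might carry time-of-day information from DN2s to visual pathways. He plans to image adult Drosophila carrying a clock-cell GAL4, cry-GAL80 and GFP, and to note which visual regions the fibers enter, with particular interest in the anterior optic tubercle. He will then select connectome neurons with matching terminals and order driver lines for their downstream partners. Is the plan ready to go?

DN2s are not always the only neurons labeled in such flies. With one clock driver, and possibly others, s-LNvs and DN1as retain the reporter despite cry-GAL80. A borrowed terminal could send him to the wrong connectome neuron and hence to the wrong partners.

His favored region is a particular concern. In mixed labeling, the anterior DN2 branch appears to enter the tubercle, but it stops short with narrower drivers and in an electron microscopic reconstruction. The extra cells may or may not be responsible, since drivers and reporters differ too.

He should keep all the parent line's cell types under consideration until anti-PER and anti-PDF staining shows which lack GFP. That takes cell counts from approximately ten brains each with and without GAL80, imaged alike with a bright, non-stochastic reporter. If unwanted cells remain, his tracing is only a draft. He should verify it with the R43D03-AD; VT003234 split-GAL4, which is weak but traceable with cytosolic 20xUAS-6xGFP and usually shows one of the two DN2s.

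My recommendation is to order lines only for partners of neurons that match the independently confirmed branches and endpoints.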